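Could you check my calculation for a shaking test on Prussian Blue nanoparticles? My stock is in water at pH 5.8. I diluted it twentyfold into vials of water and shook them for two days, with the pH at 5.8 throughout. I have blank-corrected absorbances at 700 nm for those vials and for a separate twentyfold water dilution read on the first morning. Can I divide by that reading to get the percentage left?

Yes, you can. A water reference misleads when the particles move into neutral or basic buffer. At pH 7.4, their band reversibly shifts blue and loses about a fifth of its height within seconds, so the reference must then be read in that buffer just after mixing. Your stock, reference and vials all share the same medium and pH, so there is no such step. Calculate 100 × A(shaken vial) / A(first-morning dilution) for each vial, and report it as an absorbance-based estimate of the material remaining.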